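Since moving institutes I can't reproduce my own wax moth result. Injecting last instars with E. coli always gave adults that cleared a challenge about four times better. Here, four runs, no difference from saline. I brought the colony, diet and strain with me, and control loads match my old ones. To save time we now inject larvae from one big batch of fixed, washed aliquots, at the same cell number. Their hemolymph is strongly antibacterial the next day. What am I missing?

The switch to fixed, washed bacteria is my main suspect, assuming you originally injected live ones, so go back to those. Live cells may persist through metamorphosis and keep stimulating immunity, whereas killed cells are degraded and can give a strong pulse that fades before adulthood. Activity the next day shows only that the larvae responded.

1. Compare saline, fresh live cells prepared exactly as before, the same culture freshly fixed, and your stored aliquots in one cohort. If only live cells work, viability or something lost during fixation matters. If freshly fixed cells work too, blame the batch or its storage.
2. Check persistence, since its role in wax moths is uncertain. Before challenge, plate homogenates of some surface-sterilized pupae and new adults, and assay adult hemolymph. This shows whether bacteria or activity persist. A differently marked challenge strain keeps survivors out of your clearance counts. You can also inject some larvae with undegradable beads (1 µm, carboxylate-modified, 0.2% solids in PBS). Protection would suggest that a lasting stimulus is enough.
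3. If you need a killed preparation, add unwashed heat-killed cells at the original and tenfold doses, since washing removes soluble elicitors and dead cells cannot multiply. These too may be cleared without protecting adults.

Should live cells also fail, put a logger in the new incubator and compare time from injection to emergence with your old records, since temperature affects both development and immunity.

To keep the convenience of one batch, try live glycerol aliquots stored at minus 80 °C, washed and plated for viable counts on each injection day.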